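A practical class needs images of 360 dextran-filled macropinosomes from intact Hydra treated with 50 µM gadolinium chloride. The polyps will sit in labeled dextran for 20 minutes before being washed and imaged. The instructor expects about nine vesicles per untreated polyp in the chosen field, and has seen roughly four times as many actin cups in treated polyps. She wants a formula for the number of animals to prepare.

Divide by the untreated vesicle yield: N = 360/9 = 40 animals. To see why, let cups start at rate r per field, last for time τ and close with probability p. A snapshot shows C = rτ cups, while a pulse of length T yields roughly V = rpT vesicles. Hence V = CpT/τ, and quadrupling C quadruples V only if p/τ stays constant. That cannot be assumed, because this treatment markedly raises cups without detectably raising filled vesicles. The evidence is sparse, so compare treated and untreated dextran counts yourself, and lower N only if V rises.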